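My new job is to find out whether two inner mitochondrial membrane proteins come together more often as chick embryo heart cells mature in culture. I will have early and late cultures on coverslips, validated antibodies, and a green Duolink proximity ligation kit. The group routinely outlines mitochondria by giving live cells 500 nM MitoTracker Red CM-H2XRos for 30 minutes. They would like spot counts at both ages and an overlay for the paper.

Cells loaded with this MitoTracker before fixation can yield fewer proximity ligation spots than unloaded cells. I cannot assume that both ages would lose the same share, since maturation may change membrane potential and hence uptake. The evidence is limited, and I do not know how large the loss would be in chick cells.

So each preparation needs two sets of coverslips per age. My counting set and its antibody-omission controls get no MitoTracker. The other set gets the usual loading, and then both go through fixation and the assay together.

I will count from whole-cell projections of the dye-free set, with one threshold chosen from the controls, and divide spots by nuclei. The stained set gives me single-plane overlays and mitochondrial volume. Older cells might simply contain more mitochondria, so if content changes I will also divide mean dye-free counts by mean content. If potential differs, I will get content from immunofluorescence on spare coverslips.

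Imaging both sets identically would let me check the loss at each age as one minus the stained-to-unstained count ratio.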